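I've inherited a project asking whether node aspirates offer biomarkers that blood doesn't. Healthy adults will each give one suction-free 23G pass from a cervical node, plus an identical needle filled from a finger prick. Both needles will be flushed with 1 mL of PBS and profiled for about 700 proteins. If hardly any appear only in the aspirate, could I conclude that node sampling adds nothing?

The standard complaint would be that blood is far more concentrated than a needle rinse, but our control goes through the same dilution. Less comfortable is that I'd be arguing from absence in a greatly diluted sample whose starting amount I never see. A negative of that kind can simply mean that the collector came back nearly empty. The blood needle will be full, while the node needle may hold very little, so the count of aspirate-only proteins would err low. I could end up dismissing a useful specimen.

A first pass is a weak basis for that verdict. What little evidence exists says that the first flush of a second pass is richer and more repeatable across donors, perhaps because the tissue has been loosened. It can look bloodier, yet on a panel this large I could expect a few hundred proteins that matched blood doesn't show.

I'll request another pass into the same node with a fresh needle, keep its first 1 mL flush unpooled, and accept it regardless of tint. Then I'll count proteins against each donor's blood control, with the same detection rule for both, before judging what node sampling adds.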